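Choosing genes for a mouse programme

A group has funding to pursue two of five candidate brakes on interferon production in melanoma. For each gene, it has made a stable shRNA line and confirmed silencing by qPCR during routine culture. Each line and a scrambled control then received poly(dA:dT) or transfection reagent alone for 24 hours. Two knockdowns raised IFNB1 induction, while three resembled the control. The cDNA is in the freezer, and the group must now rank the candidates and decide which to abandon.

Ranking by IFNB1 assumes that every gene stayed silenced during the assay. However, a stimulus can partly or completely restore an shRNA-silenced transcript within 24 hours, even when its level in control cells does not move. A real brake could then rank last. Before abandoning any candidate, measure its transcript in the stimulated samples.

1. Thaw cDNA from all four groups: control and knockdown, each mock-treated and stimulated. Assay the candidate, IFNB1 and a stable reference gene in every biological replicate.
2. Calculate ΔCq as the gene's Cq minus the reference Cq.
3. Find the candidate's remaining fraction, R = 2^−(ΔCq_knockdown − ΔCq_control), separately for mock and stimulated cells. A shift from 0.2 to 0.9 would mean that 80% knockdown had shrunk to 10%.
4. Test the shRNA-by-stimulus interaction on ΔCq for the candidate and IFNB1. Plot all groups relative to mock-treated controls to see which line moved.
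5. Where R approaches 1 and IFNB1 shows no difference, mark the candidate as unresolved. Retest by knockout or an acute inhibitor, neither of which depends on RNA interference. Overexpression provides the opposite test, since extra suppressor should blunt induction.
6. Follow mRNA and protein across times and doses to find conditions with lasting depletion and a measurable, unsaturated response. If protein stays low throughout the original treatment, rebound cannot explain the null. Consider saturation, bypass, redundancy or a true lack of effect.
7. If the mouse work assumes a STING mechanism, check with cGAMP or STING knockout, because poly(dA:dT) can also activate RIG-I.

Make the final ranking once the unresolved genes have been retested. Evidence for rebound is narrow and confined to mRNA, and it has not been proven to cause weak phenotypes. Check each line without presuming the answer.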